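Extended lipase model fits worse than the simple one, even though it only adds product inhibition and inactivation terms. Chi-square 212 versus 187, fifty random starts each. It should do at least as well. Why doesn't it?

Most likely the optimizer hasn't found the extended model's best fit. If the models are nested, 187 is attainable, but the extra dimensions make fifty starts a thinner search. Random starts with strong inhibition or fast inactivation also shut the reaction down, leaving almost no gradient to follow.

The quickest test is to put the simple model's best parameters into the extended model, switch the new terms off, and evaluate chi-square without fitting. Off means an inactivation rate of zero and an infinite inhibition constant, so it helps to write the inhibition in terms of 1/Ki.

If you get 187, the problem is the search or the bounds. Check that the bounds let both effects become negligible, since a log-scaled rate can never reach zero, and that the shared parameters have the same ranges in both models. Then fit from the simple optimum with the new terms weak, say Ki at 100 times the highest product concentration and an inactivation rate that loses 1% of activity over the assay. Add around fifty starts with the shared parameters jittered two- to threefold and the new ones spread log-uniformly from weak to substantial. If runs still stall, tighten the ODE tolerance to about 1e-8 and add one mechanism at a time.

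If you don't get 187, the models aren't nested as coded. Overlay the two simulations. Different curves point to the rate law, initial conditions, parameter order or solver settings. Identical curves point to the objective, such as different weights, data points or a penalty term.

Once that is fixed, you want a drop of roughly 6 to justify two extra parameters at the 5% level, a somewhat conservative threshold because the null values lie on a boundary. If it stays near 187, keep the simple model. Both mechanisms flatten progress curves in similar ways, so separating them may take one assay with product added at the start and another with enzyme preincubated without substrate.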